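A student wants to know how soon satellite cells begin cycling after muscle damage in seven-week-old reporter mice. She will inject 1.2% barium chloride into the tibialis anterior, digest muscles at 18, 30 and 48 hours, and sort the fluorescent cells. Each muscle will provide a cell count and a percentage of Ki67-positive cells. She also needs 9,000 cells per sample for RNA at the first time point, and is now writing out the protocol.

The design follows from what happens to the cells before they reach the tube.

1. Suppose a resting muscle holds N satellite cells and sorting recovers a fraction r. The uninjured yield is U = rN.

2. Barium chloride kills some of these cells as well as fibres. If a fraction s(V) survives an injection of volume V, the yield before division is Y = rNs(V).

3. Dividing gives s(V) = Y/U, provided recovery is similar in both tissues. She therefore needs uninjured mice, plus Pax7-stained sections to check loss independently of digestion. At 18 hours, expect one-third to one-half to remain after 10 µL, and far fewer after the customary 50 µL.

4. The cycling fraction is the number of Ki67-positive cells divided by Y. Dead cells appear in neither term, so this percentage conceals the loss and must be accompanied by counts. It also does not establish that any division has finished.

5. Survivors divide later after the larger injection. Volume thus changes the timing itself, and neither normalising nor pooling can undo that. This is the decisive step: she should inject 10 µL of 1.2% solution in every injured muscle, under anaesthesia with analgesia. Proliferation evens out by about day four, so good eventual repair cannot justify 50 µL here.

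6. A small injection may miss some tissue, whose resting cells enlarge the denominator. She should examine several levels of the muscle and improve needle placement before considering more liquid.

7. Muscles per sample equal cells required divided by a conservative Y. Because yields vary widely, she can start from 1,800, giving 9,000/1,800 = 5 muscles.

The evidence for these expectations is narrow, establishing neither an ideal volume nor the delay in hours. A pilot at 18 and 48 hours will supply her own values.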